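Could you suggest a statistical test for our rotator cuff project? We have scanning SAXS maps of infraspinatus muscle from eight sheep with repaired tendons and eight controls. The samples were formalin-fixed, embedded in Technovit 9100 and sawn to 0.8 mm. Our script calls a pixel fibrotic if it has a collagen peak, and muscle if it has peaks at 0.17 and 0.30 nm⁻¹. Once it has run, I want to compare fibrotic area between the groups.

Check the labels before testing anything. This embedding can erase collagen's D-period peaks while leaving both myofibril peaks at roughly 1.4 times their native q, so your script could miss both tissues. Neither mechanical strength nor behaviour in ethanol predicts what survives.

1. Scan unprocessed and pre-embedding tissue if available, and pilot one slice, because this guidance rests on little material, all bovine.
2. Divide the native muscle positions by 0.7, starting around 0.25 and 0.43 nm⁻¹. Refine on summed equatorial sectors, then fit two loosely bounded Gaussians plus background per pixel. Require a position ratio near √3 and scattering across the fibre axis.
3. Sum meridional profiles over known connective tissue and look for q = 2πn/D, with D around 64–67 nm. Use collagen labels only if peaks appear, fitting orders five and six.
4. If none appear, measure fibrosis on collagen-stained adjacent sections. Missing peaks do not mean missing collagen, and pixels without muscle peaks are not automatically scar.

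Then calculate one fibrotic fraction per sheep and compare the groups with a permutation test.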